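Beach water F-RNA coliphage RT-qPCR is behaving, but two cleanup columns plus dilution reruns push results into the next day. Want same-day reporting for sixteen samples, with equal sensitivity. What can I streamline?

I'd use one cleanup and an inhibitor-tolerant mix, and put the dilutions on the first plate so that reruns become rare.

1. Replace both columns with one extraction that includes inhibitor removal. Magnetic beads are quickest if you have a robot. Otherwise, keep your better column and use a vacuum manifold. Keep input and elution volumes unchanged.
2. Try TaqMan Fast Virus 1-Step or a similar concentrated mix, which runs in about an hour and leaves room for more template.
3. Try T4 gene 32 protein at 25 ng/µL with non-acetylated BSA at 400 ng/µL (final concentrations), in standards too. It can relieve inhibition without dilution where BSA alone does little, probably by helping reverse transcription. Gains vary between labs and mixes, so test your worst extracts, spiked with coliphage RNA, with and without the proteins.
4. Run neat and 1:5 extracts together. Sixteen samples in duplicate take 64 wells, leaving 32 for standards and controls. Multiplex genogroups if you need several.
5. Multiplex an RNA inhibition control, avoiding MS2 because it is itself an F-RNA phage. Report the neat result when the control is within about one cycle of its value in water.

Allow roughly four hours from concentrate to report, with master mix prepared during extraction.

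Before switching, compare both workflows on about twenty samples, including turbid ones collected after rain and replicate spikes near your detection limit. Compare detection rates as well as Ct values, since those shift between mixes. Dropping a column may even improve recovery.

A negative that passes the inhibition check only at 1:5 has a fivefold higher detection limit, so keep the second column for those few samples.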